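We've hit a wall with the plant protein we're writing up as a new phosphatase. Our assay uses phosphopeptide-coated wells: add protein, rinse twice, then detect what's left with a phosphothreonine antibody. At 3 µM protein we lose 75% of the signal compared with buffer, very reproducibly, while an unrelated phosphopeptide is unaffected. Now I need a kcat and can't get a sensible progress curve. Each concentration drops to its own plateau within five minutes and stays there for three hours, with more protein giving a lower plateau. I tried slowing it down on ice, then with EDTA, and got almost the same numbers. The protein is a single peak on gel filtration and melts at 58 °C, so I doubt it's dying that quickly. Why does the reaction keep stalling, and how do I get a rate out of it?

My best bet is that your protein binds the phosphopeptide and hides it from the antibody. A fast, dose-dependent plateau that barely changes on ice looks like binding equilibrium, and two rinses may leave the protein attached. If so, there is no kcat, so hold the phosphatase claim for now.

To check, treat wells as usual, then wash with 1% SDS or 6 M guanidine and rinse thoroughly before adding antibody. Strip buffer-only wells too, to check that the coating survives. Restored signal means the phosphate never left.

Then test in solution, incubating 3 µM protein with 100 µM peptide in phosphate-free buffer for up to three hours. Measure release with malachite green, including protein-only and peptide-only blanks and lambda phosphatase as a positive control, or look for an 80 Da loss by LC-MS. If stripping fails, LC-MS will also reveal peptide cleavage by a contaminating protease.

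Should phosphate appear, confirm that an active-site mutant loses activity, then fit initial rates below 10% conversion across substrate concentrations for kcat.

Otherwise, measure a Kd by fluorescence polarization or ITC, with unphosphorylated peptide as the control. A sequence-selective phosphothreonine-binding protein could still make a good paper.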